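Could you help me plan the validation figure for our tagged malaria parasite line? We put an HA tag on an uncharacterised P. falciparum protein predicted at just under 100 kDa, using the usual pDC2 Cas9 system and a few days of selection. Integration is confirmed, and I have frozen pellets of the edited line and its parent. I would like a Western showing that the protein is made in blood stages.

Check whether your Cas9 carries 3xHA. If so, add a third, stage-matched pellet from parasites expressing it without any other HA protein. Lingering Cas9 can produce bands around 168 and 95 kDa, both missing from the parent, so two lanes could falsely suggest expression. Run a long gel, image everything, and require the 168 kDa band in the added control. Claim only a band that neither control contains. If bands overlap, use a target-specific antibody or a verified Cas9-free clone. The smaller band is only presumed to be a fragment, so let your controls decide.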